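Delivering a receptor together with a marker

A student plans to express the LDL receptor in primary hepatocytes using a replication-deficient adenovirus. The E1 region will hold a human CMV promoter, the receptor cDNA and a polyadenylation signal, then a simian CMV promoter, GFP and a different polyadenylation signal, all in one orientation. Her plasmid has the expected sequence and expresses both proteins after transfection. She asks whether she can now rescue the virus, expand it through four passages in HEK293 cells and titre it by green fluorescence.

The receptor gene lies between two related promoters that point the same way. Although human and simian CMV share only about 61% of their nucleotides, they can recombine during viral growth and remove everything between them. By the fourth passage, genomes carrying the receptor could be a small minority. Different polyadenylation signals do not prevent this, and a fluorescence titre conceals it because GFP survives under a hybrid promoter.

The student should redesign before rescue, keeping human CMV for one gene and using a promoter of separate origin, such as EF1α, for the other. If both genes require CMV and some singly transduced cells are acceptable, she can mix two single-cassette vectors instead.

She should then cut purified fourth-passage DNA and the parental plasmid with enzymes that release the receptor gene. A faint receptor fragment relative to the backbone, or an extra band, points to deletion. This check matters for either promoter pair, because experience covers very few constructs and defines no level of identity that is safe.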